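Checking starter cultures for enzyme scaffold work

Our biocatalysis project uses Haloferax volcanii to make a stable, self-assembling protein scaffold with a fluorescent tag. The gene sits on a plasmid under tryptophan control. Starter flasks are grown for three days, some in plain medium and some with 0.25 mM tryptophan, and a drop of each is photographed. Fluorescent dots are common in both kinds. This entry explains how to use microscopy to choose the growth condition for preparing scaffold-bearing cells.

Choose by the brightness, number and persistence of the dots. Do not pass a flask just because most cells contain one. Promoter leak in stationary phase can make dots as widespread as induction does, while leaving them roughly tenfold dimmer.

1. Raise seed cultures without tryptophan, using a host with chromosomal or plasmid-borne trpA. Feeding an auxotroph would switch on the scaffold gene from the outset.
2. Transfer to fresh medium, leaving one flask uninduced and supplementing others with graded amounts up to 0.25 mM. Take the baseline after 12 to 18 hours, because growth needs time to dilute accumulated protein. Carry an already induced starter along, with tryptophan, to test the present practice.
3. Photograph everything with one unsaturated setup that accommodates at least a tenfold signal difference. Automatic contrast hides that difference, while a shared scale can hide faint dots. Save an additional, labelled view with its maximum near a tenth of the induced maximum above background, adjusting as needed.
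4. Log dot count, size and intensity as well as the fraction of positive cells, listing rings or filaments separately. Several faint dots suggest leak, whereas one large, intense dot is typical of prolonged induction. To judge amount, subtract background from each cell's mean pixel value and compare with plasmid-free cells on a logarithmic plot.
5. Inspect at transfer and 6, 12 and 18 hours later. Dots due to leak should clear in about half a day. Bright solitary dots that remain are probably inclusion bodies, which even mild continuous induction can cause.
6. Select a condition that raises fluorescence above baseline without those solitary bodies. If none does, cut the dose or duration, because the brightest flask may contain mostly aggregated scaffold.

These guide values come from limited experience with a division protein, and a scaffold may behave differently. Establish its own ratio and clearance time, and check assembly biochemically, since images cannot prove aggregation.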